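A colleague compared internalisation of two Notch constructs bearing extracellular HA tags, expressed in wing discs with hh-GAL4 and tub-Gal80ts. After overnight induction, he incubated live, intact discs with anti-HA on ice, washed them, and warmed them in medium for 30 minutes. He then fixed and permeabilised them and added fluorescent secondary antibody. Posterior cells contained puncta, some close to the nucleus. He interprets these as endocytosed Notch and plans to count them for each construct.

The usual reading treats intracellular Notch puncta as endosomes, and its flaw is that newly made protein can look much the same. Only two hours after release from Gal80ts, scattered single cells can already contain tagged Notch in perinuclear endoplasmic reticulum (ER). Those cells offer a starting point for following secretion, but counting their puncta as uptake would be wrong. The confusion arises when the tag is stained after permeabilisation, which exposes protein that has never reached the surface.

Here, anti-HA was applied to living, intact cells and washed away before fixation. It could bind surface Notch but could not reach the ER, and the secondary antibody detects only that bound primary. His interpretation is sound, including for puncta near the nucleus, and he should proceed with an ordinary uptake analysis.

1. Include discs fixed directly after the cold incubation. They show the starting surface label and should have few internal puncta.
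2. Image both constructs with identical settings, taking stacks through the full cell height so that deeper endosomes are counted.
3. Set the background threshold from the anterior compartment, which does not express the tagged protein. Exclude torn regions, where antibody could have entered damaged cells.
4. Count puncta and measure their intensity in equivalent posterior volumes, with the genotypes concealed.
5. Normalise internal signal to the starting surface signal for each construct, because more surface protein can produce more uptake without faster endocytosis.
6. Co-stain for Rab5 and Rab7 if the distinction between early and late endosomes matters.
7. Compare results across discs from several larvae, treating each animal as a replicate.

There is no reason to shorten the induction. The antibody incubation already defines when labelling began, and overnight expression supplies plenty of surface protein to label.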